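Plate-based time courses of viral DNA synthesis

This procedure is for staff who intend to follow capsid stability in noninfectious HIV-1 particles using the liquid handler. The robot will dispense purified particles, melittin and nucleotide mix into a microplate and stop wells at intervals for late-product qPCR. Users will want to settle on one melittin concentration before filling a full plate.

1. Use nuclease- and protease-treated particles at about 50 nM capsid protein, since the doses below apply to that input.

2. Assign pilot wells to 1, 2.5 and 10 µg/mL melittin, and split each set between 40 µM IP6 and no IP6. Never select by signal alone. Under about 2.5 µg/mL, late products can accumulate without this capsid stabilizer, perhaps through shielding by residual membrane or retention of the particle's own IP6.

3. Reserve wells without melittin to check the effect of permeabilization, and wells without dNTPs to detect leftover plasmid.

4. Hold the pilot at 37°C for 16 hours and quantify late DNA. Require both a strong supplemented signal and a clear loss without IP6, because a rising curve alone can conceal weak dependence.

5. Where a low dose shows little loss, make 10 µg/mL your first replacement. Keep a low dose that already passes.

6. Recheck after changing the melittin lot or particle preparation method, as the suitable dose may shift. Program the full time course only at a passing dose, retaining IP6-free wells.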